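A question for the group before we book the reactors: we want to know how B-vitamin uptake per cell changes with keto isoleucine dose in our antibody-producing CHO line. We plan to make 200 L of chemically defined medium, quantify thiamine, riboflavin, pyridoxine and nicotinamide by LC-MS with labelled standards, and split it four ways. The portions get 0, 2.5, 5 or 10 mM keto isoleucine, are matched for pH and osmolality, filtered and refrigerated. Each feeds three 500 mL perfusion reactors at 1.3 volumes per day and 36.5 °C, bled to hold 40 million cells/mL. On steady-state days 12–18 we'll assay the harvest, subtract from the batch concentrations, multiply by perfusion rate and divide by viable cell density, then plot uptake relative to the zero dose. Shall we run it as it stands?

Our subtraction credits the cells with everything that disappears between mixing and harvest, so let's see whether that is fair. Supply is adequate, since each arm uses about 35 L of its 50 L by day 18. Matching pH and osmolality removes those confounders, and labelled standards should handle dose-dependent ion suppression. The bleed carries the same dissolved concentrations as the harvest, so it causes no error if 1.3 volumes per day is the total feed.

With much faster perfusion, we would be subtracting nearly equal numbers. With much slower perfusion, we would get larger differences but more chemical decay. Our medium spends about 18 hours at 36.5 °C, after up to 18 days or more in the refrigerator. Riboflavin and pyridoxine are light sensitive, and thiamine can be oxidised, although nicotinamide is fairly robust. Because vitamins are usually supplied in excess, modest decay could rival uptake.

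Would dividing by the zero dose rescue us? Even an equal background loss would compress the ratios, and we cannot assume it is equal. Raising keto isoleucine could increase vitamin demand, since its oxidation uses cofactors made from thiamine, riboflavin and nicotinamide. But α-keto acids also scavenge peroxide, so raising it could protect vitamins and lower apparent uptake. At millimolar doses against typically micromolar vitamins, that chemistry cannot be dismissed. We don't know which effect dominates, and one assay before splitting cannot tell us. All three replicates would share any artefact.

So we should book the reactors, but amend the plan. We'll assay each arm's feed at the reactor inlet on the sampling days, and hold each medium without cells under matching temperature, light, gassing and residence time to correct for loss in the vessel. We can be confident these controls are worth their cost, even though dose-dependent decay remains only a risk.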